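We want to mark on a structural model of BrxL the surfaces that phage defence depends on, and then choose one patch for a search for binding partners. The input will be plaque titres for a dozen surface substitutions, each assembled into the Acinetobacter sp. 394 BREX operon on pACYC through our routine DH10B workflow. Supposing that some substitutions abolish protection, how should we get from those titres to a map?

Every titre reflects the entire plasmid, including changes that nobody intended. Fold protection is P = (titre on empty vector)/(titre on test strain). As simple bookkeeping, write P = 1 + (W − 1)ab, where W is wild-type protection, a is the fraction of function left by your substitution, and b is 1 for an otherwise intact operon and 0 for an inactivated one.

Your map needs a, but the titres supply only ab = (P − 1)/(W − 1). Reading this as a assumes that b is 1. After recovery in DH10B, essentially every clone of these assemblies can carry an inactivating mutation. P then drops from about a hundred to about one whatever the substitution does, and an irrelevant surface looks essential. Replicating the assay just measures the same damage again.

You must therefore secure b first. Put each assembly directly into ER2683, which maintains the active operon, and sequence whole plasmids from several colonies. Measure intact clones in at least three biological replicates alongside wild type, empty vector and a brxL deletion. Colour the model and choose your patch from those values alone.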